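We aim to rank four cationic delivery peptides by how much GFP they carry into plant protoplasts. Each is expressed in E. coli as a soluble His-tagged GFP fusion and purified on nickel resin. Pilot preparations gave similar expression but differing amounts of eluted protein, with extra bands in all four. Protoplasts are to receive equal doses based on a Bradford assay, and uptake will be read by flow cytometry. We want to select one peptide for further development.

**Rationale.** The ranking depends on giving equal amounts of intact, fluorescent fusion. Cationic fusions often bind nickel inefficiently, possibly because their tags are obscured, so eluates can consist largely of host protein. Equal Bradford doses could then rank purity instead of delivery. We will address capture first, because faster handling or nuclease alone may not do so.

**Preparation.** Cells will be disrupted in 40 mM Tris pH 8.0 and 500 mM NaCl containing EDTA-free protease inhibitors. Ahead of any centrifugation, each lysate will receive one ninth of its volume of 2% sarkosyl in that buffer. The resulting 0.2% mixture will rotate gently for 15–18 hours at room temperature. It will then be cleared (15,000 × g, 45 minutes, 4°C), filtered (0.45 µm, then 0.22 µm), loaded and washed with Tris and salt buffer. Elution will use a linear gradient into buffer supplemented with 500 mM imidazole and 0.2% sarkosyl. Because detergent could itself affect membranes, we will dialyze extensively into detergent-free buffer and check the residue by mass spectrometry.

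**Verification.** Support for this treatment comes from few proteins, so part of each first lysate will be purified without it. We will compare unbound and washed-out target on Western blots, along with yield, defined as total eluted protein × fractional purity. Dialyzed samples will be checked for aggregates by dynamic light scattering and for fluorescence per mole. Clipping matters especially, since GFP that has lost its peptide still glows. If we find it, we will evaluate shorter or colder incubations, which remain unvalidated.

**Ranking.** Doses will be matched by molar fusion concentration, calculated as protein mass concentration × fractional purity ÷ molar mass. After removing surface-bound protein, we will subtract background from the fluorescence of live protoplasts and divide by each fusion's relative brightness. We will choose a peptide only if its advantage holds across independent preparations.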